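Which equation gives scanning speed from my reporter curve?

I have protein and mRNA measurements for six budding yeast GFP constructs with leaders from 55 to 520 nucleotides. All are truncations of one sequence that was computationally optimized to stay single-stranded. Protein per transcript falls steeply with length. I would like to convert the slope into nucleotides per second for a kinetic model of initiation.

Sequences optimized against pairing can be rich in short C-rich motifs that repress yeast initiation, and longer pieces carry more copies. Your slope may therefore reflect motif dose.

Before fitting, count those motifs in each construct. If they accumulate, rebuild without them. Also hold the first 45 nucleotides and start context constant, varying length between them, since changing the cap end may alter recruitment. Expect roughly a twofold loss over your range, though evidence for that benchmark is thin. A shallow curve would suggest scanning is not rate limiting, so its slope would not give you a speed.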